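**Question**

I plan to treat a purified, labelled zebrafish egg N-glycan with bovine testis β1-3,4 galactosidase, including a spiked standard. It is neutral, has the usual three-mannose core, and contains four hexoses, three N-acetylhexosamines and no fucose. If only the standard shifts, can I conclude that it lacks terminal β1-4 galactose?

**Best answer**

You would be trusting a selective detector's silence, which misleads when the target takes a form it overlooks. The lectin IB4, for instance, can miss branched microglia in mixed cultures while lighting up round ones.

That requires an overlooked form to be available. In zebrafish eggs it is galactose linked β1-4 to another galactose, which resists your enzyme and blocks fucosidase too, making positive glycans look negative.

But that ending needs two hexoses outside the core, and you have only one. There is no fucose to obstruct digestion either. So yes: run your usual digest, confirm that the standard shifts, and score an unmoved peak as lacking terminal β1-4 galactose.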